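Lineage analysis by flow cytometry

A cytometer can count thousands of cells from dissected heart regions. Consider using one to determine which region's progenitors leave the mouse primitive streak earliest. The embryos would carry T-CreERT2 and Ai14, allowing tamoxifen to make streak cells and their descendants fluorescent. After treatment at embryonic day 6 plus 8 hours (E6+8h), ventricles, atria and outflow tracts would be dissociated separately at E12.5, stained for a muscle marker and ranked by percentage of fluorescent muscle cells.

Reading the highest percentage as the earliest origin would wrongly place the ventricles last. Their progenitors leave first, but in these mice this treatment labels only about one ventricular muscle cell in three, against most atrial and outflow muscle cells. Counting more events cannot correct a bias introduced in the embryo, where tamoxifen remains active for a day or longer.

Instead, treat different mothers at E6+8h, E6+21h, E7, E7+7h and E7+11h. Apply identical gates to every E12.5 sample, plot each region's percentage against treatment time, and rank first the region whose fluorescence disappears first.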